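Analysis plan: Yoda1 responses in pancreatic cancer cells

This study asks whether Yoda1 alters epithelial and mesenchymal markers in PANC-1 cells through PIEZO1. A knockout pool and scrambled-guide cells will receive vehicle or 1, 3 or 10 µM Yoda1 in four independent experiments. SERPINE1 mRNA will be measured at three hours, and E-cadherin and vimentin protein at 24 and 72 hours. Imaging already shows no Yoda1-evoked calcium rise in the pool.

Dependence will be estimated separately for every endpoint, dose and time as R = log(treated/vehicle in knockout) / log(treated/vehicle in control), using time-matched vehicles. Zero denotes full dependence and one denotes none. We will report confidence intervals, flag R as unstable where controls respond weakly, and test the genotype-by-treatment interaction on log values, blocking by experiment.

Neither the imaging nor the transcript result will stand in for the proteins. Although PIEZO1 loss commonly abolishes multi-day effects, extended exposure may engage other routes and leave protein changes only partly reversed. Evidence from other laboratories is inconsistent, so both outcomes remain open until checked in this line.

Quality checks will cover baseline expression, pool genotype, low passage number, calcium loss up to 10 µM at every passage, and preserved ATP and EGF responses. Confirmation will use siRNA, plus intracellular calcium chelation for SERPINE1.

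Mechanistic conclusions will be restricted to strong control responses with low R. A persisting response will be reported as unexplained until validated null clones distinguish off-target activity from functional cells remaining in the pool.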